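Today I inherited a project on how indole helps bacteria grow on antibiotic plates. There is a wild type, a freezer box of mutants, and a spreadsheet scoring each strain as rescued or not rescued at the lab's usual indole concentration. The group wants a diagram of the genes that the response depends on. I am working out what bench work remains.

What does "not rescued" actually tell me? Only that a concentration chosen for the wild type did nothing detectable. The mutant could need less indole, or more. Perhaps mutations alter the balance between indole inducing defences and causing stress, though that is unproven. The evidence for shifts is qualitative and mainly from one Pseudomonas species with ampicillin, so I must measure my own strains.

Reproducibly rescued mutants already rule out a strict requirement. For the rest and the wild type, I'll first find antibiotic doses giving similarly strong inhibition. Then comes the essential part, which is running 0, 0.1, 0.25, 0.5 and 1 mM indole with and without antibiotic. Each level needs its own container, since vapour carries protection, and all need the same reading time.

From dilution spots, I'll calculate survival relative to the matching antibiotic-free plate and plot its log10 gain over zero indole, flagging toxic doses. Nonresponders get 0.05 mM, 2 mM if they tolerate it, and adjacent antibiotic doses. Odd colonies get regrown without either compound and checked for resistance.

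I'll draw a gene as required, within my tested range, only when its mutant's curve stays flat and putting the gene back restores protection.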